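How much can a total conceal? I've been reading about biofilm assays, in which all the stain in a well is dissolved and measured together. Respiration without oxygen can mainly thicken the film on the bottom. If there is also a heavy ring at the air surface, a tripled bottom film may register as a slight overall rise.

Seedlings transferred to fluridone, which blocks carotenoid synthesis, go further. They make extra branches on the root they already had and fewer on root grown afterwards, so the count can appear unchanged. In both cases, the sum gives a poor account of a strong local response.

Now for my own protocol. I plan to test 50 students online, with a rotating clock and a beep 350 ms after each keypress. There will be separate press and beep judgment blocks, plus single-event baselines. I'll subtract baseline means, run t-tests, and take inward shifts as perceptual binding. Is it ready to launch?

My means are totals too, and could disguise something large in a handful of trials. If a student sometimes reports the beep when asked about the press, or the reverse, those trials are my bottom film, and the correct ones my ring. Three slips per hundred would move each mean inward by about 10 ms. The t-tests might well be significant, and I'd claim binding where perception hadn't changed.

I can't photograph my two fractions or mark a boundary as on a root. Trimming won't do either, since it can miss slips and remove real, intermittent binding.

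So it isn't ready, because means can't tell these accounts apart. I'll keep every report and fix each student's sensory distributions from baseline. I'll compare null, false-report mixture and causal-inference models by AIC, calling differences under about 2.5 ties. Before launch, I'll check model recovery and register an analysis with and without the students best described by false reports.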